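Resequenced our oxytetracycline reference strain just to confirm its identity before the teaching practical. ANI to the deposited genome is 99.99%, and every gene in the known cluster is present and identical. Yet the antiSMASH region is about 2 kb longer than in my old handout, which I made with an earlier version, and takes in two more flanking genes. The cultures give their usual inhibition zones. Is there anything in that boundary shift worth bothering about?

No, that's nothing to worry about. With 99.99% ANI, identical cluster genes and the usual inhibition zones, your strain is confirmed and ready for the practical.

antiSMASH draws a region by finding core biosynthetic genes and adding a set distance on either side. The detection rules and distances change between versions, so the same DNA can easily gain 2 kb and a couple of neighbours. Their inclusion doesn't mean they have a role in making oxytetracycline.

Just update the handout's figure and note the antiSMASH version, so it matches what the students see.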